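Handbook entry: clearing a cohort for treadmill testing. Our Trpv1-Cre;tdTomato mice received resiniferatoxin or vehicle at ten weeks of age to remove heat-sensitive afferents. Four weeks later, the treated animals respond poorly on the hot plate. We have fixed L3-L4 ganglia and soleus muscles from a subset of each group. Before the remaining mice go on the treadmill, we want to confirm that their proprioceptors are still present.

Proprioceptors express different genes according to the muscle they supply, so a limb sample can miss selective damage. This matters when constitutive Trpv1-Cre drives the killing, because embryonic Trpv1 expression marks proprioceptors that serve back muscles and contact the median motor column. Such cohorts also need thoracic ganglia, back muscle and spinal cord examined.

Here, Cre only switches on a fluorescent label. The killing agent was given at ten weeks and requires TRPV1 channels present at that time, so past expression puts no cell at risk. Use the routine check.

1. Code the slides, so that knowing the treatment cannot bias scoring.
2. Count parvalbumin neurons per L3-L4 ganglion. Add Runx3, because some skin mechanoreceptors also contain parvalbumin.
3. Stain soleus for VGLUT1 and neurofilament, and count innervated spindles and tendon organs to confirm that the endings remain.
4. If the counts match those of vehicle controls, proceed to the treadmill. An occasional surviving red proprioceptor is expected, since the reporter records a cell's history.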